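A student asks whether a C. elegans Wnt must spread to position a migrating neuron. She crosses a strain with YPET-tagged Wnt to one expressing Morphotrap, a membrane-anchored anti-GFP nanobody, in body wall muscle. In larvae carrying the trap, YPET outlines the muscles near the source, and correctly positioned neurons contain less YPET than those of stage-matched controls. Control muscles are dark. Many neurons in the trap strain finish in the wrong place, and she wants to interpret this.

**1. When does a nanobody trap mislead?**

It misleads when it fails to catch its ligand despite a compatible tag, as with EGL-17::YPET. A normal phenotype then says nothing about dispersal, and a sink made from the ligand's own receptor is worth building.

**2. Does that apply here?**

No. Wnt accumulates on muscle only with the trap, and comparably placed neurons receive less, which establishes both capture and depletion.

**3. How should she proceed?**

She should keep Morphotrap, compare neuron positions with controls as usual, and read the defects as evidence that positioning needs dispersing Wnt.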